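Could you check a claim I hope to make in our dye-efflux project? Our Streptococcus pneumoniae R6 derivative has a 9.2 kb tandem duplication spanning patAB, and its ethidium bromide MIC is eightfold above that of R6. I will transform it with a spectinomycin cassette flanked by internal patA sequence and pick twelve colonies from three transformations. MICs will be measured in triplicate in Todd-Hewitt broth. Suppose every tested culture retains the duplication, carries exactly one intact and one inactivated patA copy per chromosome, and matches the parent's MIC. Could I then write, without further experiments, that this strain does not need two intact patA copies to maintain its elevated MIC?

The spectinomycin cassette deserves the closest scrutiny, because it brings a promoter, and possibly a terminator, into an operon. It could silence the adjacent patB, but an unchanged MIC despite that additional loss would hardly weaken your claim. It could instead drive patB, but PatB works as a heterodimer with PatA, so surplus PatB should not replace the missing subunit. To compensate by boosting the intact patA, transcription would have to cross most of a 9.2 kb repeat and happen to restore the parental MIC, which is a remote possibility.

The internal flanks can recombine with either repeat, and the two copies need not be equally expressed, since the duplication junction may place one behind a different promoter. All twelve colonies could therefore carry insertions in the quieter copy. That would undermine a statement that either copy suffices, but you claim only that two are unnecessary. Recombination could also collapse or amplify the duplication, but your stipulated genotype in every tested culture excludes both.

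Transformation and selection can bring along secondary mutations. However, spectinomycin selects for the cassette, with no evident advantage for increased ethidium efflux, and matching compensation in twelve colonies from three transformations is implausible. Todd-Hewitt broth may affect how much ethidium is available, but it does so for parent and transformants alike.

Finally, a doubling dilution series can conceal a modest decline in resistance, and ethidium MIC reflects more than pumping alone. These limits would matter if you claimed unchanged efflux rates. Your sentence concerns the MIC itself, and loss of an eightfold elevation is well within what triplicate measurements resolve.

Yes, given those results, you can write that this strain does not need two intact patA copies to maintain its elevated ethidium bromide MIC. I am confident that the claim, as worded, requires no further experiments.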